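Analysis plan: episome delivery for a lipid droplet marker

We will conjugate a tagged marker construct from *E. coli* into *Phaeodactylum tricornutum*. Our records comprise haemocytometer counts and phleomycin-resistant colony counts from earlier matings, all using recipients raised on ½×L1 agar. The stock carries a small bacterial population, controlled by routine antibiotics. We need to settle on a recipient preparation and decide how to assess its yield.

Our default will be four days of growth on ½×L1 agar with 5% LB, illuminated at 18°C. Keeping the existing medium to avoid feeding bacteria would probably cost half the harvest and half the exconjugants per cell. A low bacterial load does not warrant that cost, although we will inspect lawns microscopically before harvesting.

Because support for LB rests on a single strain, we will also raise recipients on plain agar, using equal inocula and three independent cultures. Every suspension will be adjusted to 5 × 10⁸ cells/mL, and 200 µL will be mated. Donor batch, LB-containing mating agar, two-day recovery and selection will be identical.

We will report two outcomes separately:

- Harvest is the number of diatoms recovered per growth plate.
- Efficiency is colonies ÷ (10⁸ diatoms × fraction plated).

For each, we will calculate the ratio of LB to plain medium within each culture, expecting about two. Matching density prevents a larger harvest from being mistaken for better recipients. If bacteria overgrow, we will reduce them and repeat the comparison.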